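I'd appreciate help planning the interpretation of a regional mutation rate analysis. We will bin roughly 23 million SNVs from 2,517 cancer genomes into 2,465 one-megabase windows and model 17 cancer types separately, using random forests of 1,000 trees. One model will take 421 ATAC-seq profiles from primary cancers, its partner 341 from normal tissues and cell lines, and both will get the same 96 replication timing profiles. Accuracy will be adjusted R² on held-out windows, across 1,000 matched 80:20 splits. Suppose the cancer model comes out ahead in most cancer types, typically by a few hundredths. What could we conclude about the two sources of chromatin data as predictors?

The cancer model has 517 predictors against its partner's 437, so I would first ask whether numbers alone could give it the edge. Extra predictors do not automatically improve held-out accuracy, because they have to bring new information. At megabase resolution, accessibility profiles are strongly correlated with one another and with replication timing. With 341 already in the forest, another 80 of the same kind should add very little, and are unlikely to supply a few hundredths of R² across most cancer types.

You could therefore conclude that the primary cancer profiles are modestly better predictors of regional mutation rates than the normal tissue and cell line collection, given the same replication timing data. For each cancer type, report the median paired difference and its spread across the splits, including the types where the order reverses.

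When calculating the score, use the regression of observed on predicted values. Each test set has only 493 windows, so putting all 517 features into the adjustment formula would make it meaningless.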